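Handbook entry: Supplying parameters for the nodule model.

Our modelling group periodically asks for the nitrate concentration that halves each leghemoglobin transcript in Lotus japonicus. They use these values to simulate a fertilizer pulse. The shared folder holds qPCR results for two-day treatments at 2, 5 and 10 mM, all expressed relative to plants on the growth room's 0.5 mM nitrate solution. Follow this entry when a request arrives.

Such datasets arise because growers choose a feed that allows nodulation and then call it untreated. Yet that feed can itself cut a sensitive leghemoglobin transcript by half or more, so the requested concentration may lie below every archived dose.

1. Grow fresh plants nitrogen-free from inoculation to week four. This matters most, because it defines 100% expression.
2. During the final two days, apply 0, 0.5, 5 and 10 mM KNO₃, adding lower and intermediate doses to bracket the halfway point. Include matching KCl to reveal salt effects.
3. Collect nodules at one age, because maturation lowers Lb1 and Lb2.
4. Assay the genes individually against two stable references, because abundant Lb3 would mask the others.
5. Divide each value by its 0 mM mean and interpolate where the curve crosses one-half. Dividing by the 0.5 mM mean would push that concentration too high.
6. Label the parameters as two-day transcript responses, because they do not establish changes in protein or fixation. Simulating prolonged feeding requires a continuously exposed group.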